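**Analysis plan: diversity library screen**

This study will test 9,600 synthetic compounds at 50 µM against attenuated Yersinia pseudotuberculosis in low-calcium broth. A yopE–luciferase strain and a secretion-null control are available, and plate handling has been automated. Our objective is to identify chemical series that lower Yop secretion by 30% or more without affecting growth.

Most screens would select dim wells first and check secretion afterwards. However, dimming depends on feedback that seems to require roughly 70% inhibition, so modest inhibitors could be lost at any cutoff.

We will instead assay all 9,600 supernatants for exported YopM–β-lactamase using nitrocefin. Inhibition will be calculated from density-adjusted absorbances as 1 − (compound − null)/(vehicle − null). Reproducible effects beyond replicate noise will advance regardless of luminescence, subject to toxicity, enzyme inhibition and gel checks. Because the threshold is poorly established, we will first calibrate both readouts against gels, including a partial inhibitor.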